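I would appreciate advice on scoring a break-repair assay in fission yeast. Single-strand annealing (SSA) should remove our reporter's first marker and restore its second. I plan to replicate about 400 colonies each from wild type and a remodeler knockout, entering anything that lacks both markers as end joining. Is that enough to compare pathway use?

Add sequencing before you fill in that column. With the HO-cut his3+/LEU2 reporter, most or all fft3Δ double negatives have completed SSA even though their replicas fail. Your knockout could behave likewise, making SSA look falsely replaced by end joining.

Streak 10–20 double negatives per strain from nonselective plates, and sequence the restored marker and cut site with parental and marker-positive controls. Use the SSA share of a representative sample to reassign that share of the class. Leave PCR failures unassigned, and enter end joining only where you see its junction.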